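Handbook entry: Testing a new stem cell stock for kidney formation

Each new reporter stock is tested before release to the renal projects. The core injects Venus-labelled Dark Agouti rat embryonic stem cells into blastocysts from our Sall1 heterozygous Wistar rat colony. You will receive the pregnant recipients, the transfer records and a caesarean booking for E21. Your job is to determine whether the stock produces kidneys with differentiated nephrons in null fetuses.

Dark Agouti and Wistar are strains of one species, so these are rat-to-rat chimeras. Harvesting at E13.5 is necessary when rat cells go into mice, because the roughly 30–40% tail contribution needed for rescue is associated with death by about E14.5. That cross-species limit is absent here. Keep the E21 booking.

1. Log every fetus and its viability, then euthanise it by the approved procedure and count its kidneys. Complete records keep failures in the denominator.
2. Measure the Venus-positive fraction of dissociated tail. This helps distinguish poor overall colonisation from a failure to make kidney tissue.
3. Genotype sorted Venus-negative cells, because normal donor alleles would disguise a null host in bulk DNA.
4. Stain kidney sections for Venus, WT1 and LTL alongside those of non-null littermates. Nephrons have already differentiated at this age, so no culture is needed.
5. Enter the proportion of live null chimeras with kidneys in the stock record, together with the raw counts, so that users can judge how firm the estimate is.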